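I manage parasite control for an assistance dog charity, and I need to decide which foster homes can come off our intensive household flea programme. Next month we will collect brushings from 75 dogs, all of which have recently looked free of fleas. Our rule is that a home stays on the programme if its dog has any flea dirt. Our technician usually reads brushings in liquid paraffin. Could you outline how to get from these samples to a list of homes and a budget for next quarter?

Flea dirt is largely dried blood, so a speck too small to attract attention in oil can spread into an obvious red halo on wet paper. After months of control, any remaining dirt will probably be sparse, which is when microscopy does worst. Slides alone could miss nearly half of the dogs with detectable dirt, releasing their homes early and leaving your budget short.

Build the list from two tests per dog.

1. Rub through the whole coat briskly with your fingertips over a clean surface. Take out the hair and any bloody crusts.
2. Divide the debris in two before adding liquid, including samples that appear spotless.
3. Sprinkle the first portion onto white blotting paper. Add three drops of water and wait ten minutes while it dries.
4. Mount the second portion in liquid paraffin. With the condenser down and moderate light, search the full coverslip in rows at ×40 total magnification for dark red particles, either round or comma-shaped.
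5. Knock the debris off the paper by tapping its back, and check for reddish halos.
6. Keep a home on the programme if there is even one halo or characteristic particle. Do not require agreement, because a lone fragment can only be in one portion. Where just the paper is positive, examine the dog for scratches or bleeding, and resample away from any wound.
7. List a home for release only if both tests are negative for every dog living there.
8. Calculate the budget as the number of homes retained multiplied by the quarterly cost per home.

Label the released homes "not detected", since neither test proves that fleas are gone. The evidence for paper's advantage is limited, excludes dogs with extensive skin lesions and may include some false positives. Keep the two results in separate columns so that you can see how many decisions depended on paper alone.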